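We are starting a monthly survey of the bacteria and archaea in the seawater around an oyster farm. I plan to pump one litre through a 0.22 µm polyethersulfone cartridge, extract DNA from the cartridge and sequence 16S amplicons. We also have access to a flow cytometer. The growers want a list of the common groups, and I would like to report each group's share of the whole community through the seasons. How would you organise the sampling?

Keep the water leaving the cartridge. It will probably contain about a tenth of the prokaryotes, and these are smaller than average and enriched in Pelagibacterales, small Actinobacteriota and Marine Group II archaea. Sequencing the cartridge alone will tend to understate those groups.

1. Each month, count whole water and filtrate, with a threshold that includes dim cells. Divide the filtrate count by the whole-water count to get the passing fraction, f. Budget for 0.09-0.15, although that rests on limited coastal evidence.
2. Collect the filtrate's cells on a 0.1 µm filter. A few will escape even this.
3. Extract and sequence both filters in the same way, alongside an extraction blank.
4. Compare the profiles. For an approximate whole-community share, calculate (1 − f) × cartridge share + f × fine-filter share. Do not pool the reads equally, since the fractions contain very different numbers of cells.

The growers' list should change little, because most abundant taxa occur on both filters. The second filter matters mainly for your relative abundances.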